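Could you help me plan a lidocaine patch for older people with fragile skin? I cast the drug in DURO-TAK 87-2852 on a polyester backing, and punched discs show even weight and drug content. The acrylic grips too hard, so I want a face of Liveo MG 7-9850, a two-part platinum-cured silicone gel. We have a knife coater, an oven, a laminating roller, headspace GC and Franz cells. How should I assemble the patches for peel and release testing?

Spread the silicone on your thoroughly dried matrix while it is still liquid, and cure it there. Curing it separately and rolling it on would spare the lidocaine some heat, but the gel can then stay on the patient when the patch comes off. Cured gel probably lets go of acrylic as gently as it lets go of skin, whereas liquid wets and anchors before it sets.

1. Dry the matrix, starting with one hour at 80 °C. Confirm by GC that residual solvent is below 1%. Leftover solvent or an uneven matrix can spoil the cure.
2. Cool the sheet and tape it flat on paper, drug side up.
3. Mix the silicone parts 1:1 and degas. You have about 30 minutes at 25 °C to use the mixture.
4. Apply 15–20 mg/cm² with a knife wider than the matrix. Treat 10 mg/cm² as borderline, because thin coats may cure incompletely and detach.
5. Heat for 20 minutes at 80 °C or 10 minutes at 100 °C.
6. Weigh equal discs with and without silicone, divide the difference by disc area, and adjust the gap. Expect roughly 10–20 mg/cm² from 400–600 µm, depending on your coater and the layers underneath.
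7. Roll a low-density polyethylene liner onto the cured surface, then cut.
8. Press samples onto a test surface and peel them off. If silicone smears or transfers, revisit drying, thickness and cure.

These settings were developed for pirfenidone, so make a small lidocaine sheet first. Check that the gel sets against your drug, assay content after heating, and measure release in your Franz cells before considering a thinner coat. The evidence against lamination is qualitative and covers one material pair, but you can peel a laminated sample alongside to check it. Patient use needs safety testing, and wound use also needs validated sterilization.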